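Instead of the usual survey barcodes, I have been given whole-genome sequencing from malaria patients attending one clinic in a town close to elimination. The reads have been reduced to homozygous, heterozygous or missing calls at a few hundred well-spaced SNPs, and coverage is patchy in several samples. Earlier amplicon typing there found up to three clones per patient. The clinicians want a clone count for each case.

Sequencing changes nothing once these calls enter THE REAL McCOIL's categorical method. A generous maxCOI could still give an entirely homozygous, single-clone sample a very high estimate, especially where missing or minor-allele calls abound. I will set maxCOI to 3, following the amplicon evidence, and start M0 at 2. Since the support is from simulations, I will also try other caps and starts, comparing patients individually. Homozygous samples that shoot upward are artifacts, whereas samples at three with heterozygosity supporting more clones would justify raising the cap.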